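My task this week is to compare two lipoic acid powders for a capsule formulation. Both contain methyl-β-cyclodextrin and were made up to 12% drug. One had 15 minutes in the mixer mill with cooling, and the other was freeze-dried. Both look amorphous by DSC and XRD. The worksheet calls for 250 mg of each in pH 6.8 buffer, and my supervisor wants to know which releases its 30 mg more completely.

A quick comparison could label the milled powder a poor releaser when it simply holds less drug. If a third were gone, complete dissolution would read as about 67%. That scale of loss is plausible for lipoic acid, since cooling does not stop local heating and shear, and an amorphous pattern would hide it. I cannot assume a figure for this cyclodextrin, though.

So content comes first. I'll sonicate three portions of each powder, plus an unprocessed mixture, in equal volumes of methanol and water, then filter and measure by HPLC at 215 nm. Drug found over powder taken is my loading, and loading over 0.12, adjusted for moisture, is my recovery. A low value calls for a longer extraction and a check of what washes off the milling hardware.

I'll replace the worksheet's 250 mg with 30 mg divided by each loading, and close the balance by assaying undissolved material too. If the milled batch is badly depleted and the freeze-dried one is sound, I'll recommend freeze-drying, because topping up would leave any degradants in the capsule.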